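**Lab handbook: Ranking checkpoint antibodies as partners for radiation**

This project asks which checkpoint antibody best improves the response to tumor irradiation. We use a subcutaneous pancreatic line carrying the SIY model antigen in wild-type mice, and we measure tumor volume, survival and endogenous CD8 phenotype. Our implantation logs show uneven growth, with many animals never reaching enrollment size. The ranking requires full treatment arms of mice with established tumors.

1. Inject 2.5–5 million cells subcutaneously and, on the same day, 200 µg of depleting anti-CD8, such as clone 2.43, intraperitoneally. This suspends early rejection, which a larger inoculum may not overcome, and can give tumors in all animals.
2. Never redose, because the experiment needs CD8 cells back. Expect a rich infiltrate expressing exhaustion markers at around three weeks, probably because the tumor keeps supplying antigen.
3. Test blood after a few days and then weekly to confirm loss and recovery. Use a staining clone that the depleting antibody does not block, or masked cells will look absent.
4. Begin therapy near day 21. If recovery lags, wait within humane endpoints.
5. Give each therapy to undepleted mice as well. Even a brief block of the implantation response can prevent cures by radiation plus anti-CTLA4, which could distort our ranking. Whether this happens when treatment begins three weeks after anti-CD8 is untested.
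6. Stain tumor-specific CD8 cells from both groups for CD103, because normal numbers can conceal a missing resident population.
7. Pilot any new line against an isotype control first, comparing take, growth and infiltration, since support comes from a single model.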